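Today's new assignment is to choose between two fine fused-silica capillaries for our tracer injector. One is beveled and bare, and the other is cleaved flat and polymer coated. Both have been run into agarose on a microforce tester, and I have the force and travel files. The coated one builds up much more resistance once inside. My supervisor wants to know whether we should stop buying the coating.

The tip and the surface both changed, so these files cannot convict the coating. Blunt ends can pack gel ahead of cone-shaped cracks, giving slopes tens of times those of sharp tips that slit it cleanly. Surface friction can also shift force severalfold. I'll put DiI, at 2 mg/mL in ethanol, at the entry site and video each fracture, then repeat with lubricant, still filming. Lower force with an unchanged crack would implicate friction. I'm borrowing from polyimide shanks, where reports are mixed, so I must verify this for capillaries.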